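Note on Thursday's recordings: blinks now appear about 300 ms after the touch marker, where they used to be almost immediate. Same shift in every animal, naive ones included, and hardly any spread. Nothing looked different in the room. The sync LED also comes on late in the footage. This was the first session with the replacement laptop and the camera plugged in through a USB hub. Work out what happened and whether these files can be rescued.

This is almost certainly a video timing offset, and the files should be recoverable. Biology can't delay the sync LED, and a near identical shift in naive animals also points to the equipment. Most likely the new laptop's driver or capture software buffers frames and timestamps them on arrival. The hub is my second suspect.

To rescue Thursday's data, I'll work on copies:

- I'll measure the gap from marker to LED onset in each trial and subtract it from the blink latency. If the usual latencies return, that confirms it.
- I'll compare early and late trials for drift, and check for dropped or duplicated frames. Trials with gaps around the touch lose their latency but can still count if the blink is visible.
- Where the LED is hidden, I'll use visible filament contact, or that file's median offset if it's stable.
- I'll rerun any scoring that uses a response window, since real blinks may have been called misses.

Before the next session, I'll record 20 LED pulses through the hub and 20 with the camera plugged in directly. If the lag disappears, the hub goes. Otherwise, I'll match the old laptop's driver, frame rate, compression and buffer settings. Either way, I'll use LED onset as time zero from now on.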